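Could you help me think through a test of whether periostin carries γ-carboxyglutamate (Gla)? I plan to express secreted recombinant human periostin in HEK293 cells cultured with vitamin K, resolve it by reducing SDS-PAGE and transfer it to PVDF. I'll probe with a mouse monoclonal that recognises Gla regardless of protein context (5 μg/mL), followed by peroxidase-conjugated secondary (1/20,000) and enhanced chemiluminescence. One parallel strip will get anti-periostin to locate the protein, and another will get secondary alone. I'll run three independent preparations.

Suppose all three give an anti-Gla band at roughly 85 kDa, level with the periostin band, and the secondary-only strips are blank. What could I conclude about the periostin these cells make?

Let's start with where anti-Gla blotting works well: clotting factors, which carry around ten clustered Gla residues. A little protein gives a strong signal, so weak binding to anything else hardly matters. The method silently relies on that contrast.

Do we have it here? Our periostin is overexpressed, has dozens of ordinary glutamates, and may have no Gla at all. We're also using roughly 30 nM antibody with sensitive detection. As a rough illustration, even a hundredfold preference for carboxylated protein would let a microgram of unmodified periostin look like ten nanograms of a true positive. That background would sit exactly on the periostin band in all three preparations. Our secondary-only strips would stay blank, because they omit the antibody responsible.

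We might also consider comigrating prothrombin if the medium contains serum, although purification or serum-free collection would largely remove that concern.

So we could conclude that the antibody binds something at periostin's position, but not that periostin carries Gla. We should compare equal amounts of periostin from vitamin K and warfarin cultures, titrating the antibody until a clotting factor stays positive while an equally loaded non-Gla protein is blank. A band that survives warfarin indicates background. One that disappears supports carboxylation, which we'd confirm by mass spectrometry or amino acid analysis after alkaline hydrolysis.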